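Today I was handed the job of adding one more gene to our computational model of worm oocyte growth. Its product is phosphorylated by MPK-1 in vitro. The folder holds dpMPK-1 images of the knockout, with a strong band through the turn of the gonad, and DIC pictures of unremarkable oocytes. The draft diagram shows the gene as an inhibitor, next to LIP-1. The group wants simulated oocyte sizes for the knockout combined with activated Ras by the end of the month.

I should leave the sign of this connection open until we have crossed the knockout into weak mpk-1 and let-60 gain-of-function animals. Every simulation inherits that sign, and the pictures cannot supply it.

By the draft's logic I would draw RSKN-1 as a pure inhibitor too. Its absence lights up the loop and spares the oocytes, but it counteracts activated Ras and makes weak mpk-1 worse. Perhaps it carries the signal onward while also damping MPK-1. That is unproven, but our protein looks like a substrate, so I need separate variables for phosphorylation and output.

Here is what I will ask for, with the crosses started today.

1. I need staining I can compare. We should mark each genotype with its own antibody, mix the gonads before adding anti-dpMPK-1, and photograph a single slide using wild type to fix exposure.

2. I want four readings per gonad: early pachytene, midpachytene, loop and proximal oocytes. Ras is thought to shrink oocytes by switching MPK-1 on in early pachytene and hurrying meiosis. A loop-only change with normal oocytes gives me no reason to simulate enhancement.

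3. I need oocyte sizes for wild type, singles and doubles at both 20 and 25 °C, because a knockout can still be temperature dependent. If it enhances mpk-1 and suppresses let-60, I draw a positive arrow to output. If it does the reverse, the inhibitor stays.

4. I want phospho-HTP-1 as an independent readout, plus a DNA stain. Pachytene nuclei lingering past the turn would fit lower output.

The LIP-1 connection needs a question mark as well. Different labs see less, unchanged or more dpMPK-1 with the same allele, so I will use our own regional staining, oocyte sizes and weak mpk-1 interaction.

Meanwhile I can run both wirings, labeled provisional. I won't borrow parameters from rskn-1, since one allele and largely qualitative images cannot provide magnitudes.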